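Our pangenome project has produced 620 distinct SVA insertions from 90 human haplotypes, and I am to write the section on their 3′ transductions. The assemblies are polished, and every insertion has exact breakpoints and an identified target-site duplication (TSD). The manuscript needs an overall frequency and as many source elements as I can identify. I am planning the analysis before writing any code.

The biggest decision is to drop the familiar 30 bp minimum and unique-hit rule. Real transductions go down to around 9 bp, often consisting of the source's TSD, and longer ones can map repeatedly because the reference holds sibling insertions. Either filter would depress my frequency.

1. I'll align each insertion to its subfamily consensus and extract non-SVA sequence of any length between the element and its downstream TSD. Poly(A) is excluded, as are isolated substitutions, which most tails have. I won't demand an internal tail or a second polyadenylation signal. Repeats stay unmasked, since I expect them in half or more of transductions.

2. I'll map the longer segments and examine every strong hit. One followed by poly(A), or sitting with an SVA between a single pair of TSDs, is probably itself transduced. The original lacks both features and is usually found in chimpanzee. Composite segments get mapped piece by piece, with the insertion counted once.

3. Upstream of each origin, I'll seek a source SVA in available references and our catalogue. Finding its TSD inside the transduced segment confirms it. A clear origin still counts without one, because sources can be rare or lost.

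4. For short segments, I'll pick candidate parents by subfamily and shared variants, then align the full insertion to each with its flanks. I make the call if the added bases match those directly following the parent's tail, starting with its TSD. I mustn't confuse that with the new insertion's TSD. Anything unmatched is labelled unresolved.

5. I'll cluster insertions by shared segment and verify that their origins agree.

6. I'll estimate chance exact matches as N/4^k, for N candidates and k bases. Nine bases against 250 candidates gives about 0.001 per segment. That is optimistic for A-rich sequence, and the approach has no measured false-positive rate, so I'll run unrelated SVA flanks to choose the shortest match I trust.

The manuscript will state the frequency with and without short calls.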